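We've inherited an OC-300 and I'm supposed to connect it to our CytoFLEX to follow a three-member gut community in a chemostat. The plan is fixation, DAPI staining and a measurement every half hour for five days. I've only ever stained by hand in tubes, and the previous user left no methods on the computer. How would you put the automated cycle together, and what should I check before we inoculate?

I'd build one cycle that discards the line's dead volume, samples, dilutes, fixes, stains, measures and cleans. Ask onCyt for a template script and the CytExpert connection procedure, and confirm you have a 405 nm or near-UV laser.

Start with 10 minutes in your usual fixative, then dilute into about 1 µM DAPI for 10 minutes and acquire for two. With transfers and cleaning, you may need 45 minutes per cycle. There is no centrifuge wash, so test this in tubes against your manual method first. If residual fixative spoils the pattern, dilute further or compare 1 to 2% formaldehyde with 10 to 20% ethanol.

Aim for roughly a million cells/mL at 30 µL/min, triggering on DAPI in the 450/45 channel. Between samples, wash the whole sample path with 1% FlowClean in ultrapure water, then rinse twice with water. At 10% or neat it can distort fingerprints, probably through leftover droplets, without reliably removing more cells.

Before inoculating, run sterile medium, each strain in exponential and stationary phase, and known mixtures. This matters most, because one species can form several DAPI clusters that overlap its neighbours. Check dilution with beads, patterns after washing against hand-stained tubes, and carryover with blanks after each strain. Expect roughly 1 to 4% carryover even with this wash. Confirm that neither air nor reagent can flow back into the chemostat.

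Finally, rehearse overnight with sleep and updates disabled, and scale reagent use and waste to 240 cycles (160 at 45 minutes) plus 30%. Start about four hours early so counts can settle. During the run, keep DAPI dark and hand-fix a daily backup sample.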